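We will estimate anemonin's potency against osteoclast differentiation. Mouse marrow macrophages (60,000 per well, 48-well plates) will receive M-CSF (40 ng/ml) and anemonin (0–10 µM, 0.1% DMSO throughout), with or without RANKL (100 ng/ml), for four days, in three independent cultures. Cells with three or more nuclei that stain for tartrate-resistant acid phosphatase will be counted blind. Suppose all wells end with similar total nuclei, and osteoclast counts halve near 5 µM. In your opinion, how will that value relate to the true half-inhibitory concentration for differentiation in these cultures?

If this estimate turned out wrong despite good controls, I would first suspect that anemonin had killed precursors, since it carries reactive unsaturated lactones and fewer precursors would mean fewer osteoclasts. But that needs an appreciable loss of cells, and total nuclei are similar in every well, with or without RANKL. Nuclei are the right measure because fusion reduces cell number while preserving them. Death could be hidden by compensating proliferation, but an almost exact balance across all doses seems unlikely. I would set toxicity aside as the explanation.

Next I look at the counting, which the controls cannot validate. A cell with three nuclei scores the same as one with thirty. If control osteoclasts merged into a few giant sheets, partial inhibition could leave more numerous small ones, and the count would halve at too high a concentration. Conversely, a pure block of fusion could lower counts while leaving differentiated mononuclear cells. To shift the estimate severalfold, either effect would need to be pronounced. Four days is an ordinary endpoint, around when osteoclasts mature, and nothing given suggests overgrown controls or a selective fusion block. Multinucleation is also part of the differentiation being measured. Noting nuclei per osteoclast in the same stained wells would reveal any such distortion.

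Finally, I wonder whether anemonin binds serum or decays in the medium. That could make the free concentration lower than the amount added, which would matter for comparison with a biochemical affinity. It does not invalidate a potency stated for this medium and dosing schedule.

I therefore expect about 5 µM to be a fair estimate of the true half-inhibitory concentration in these cultures, with no good reason to correct it in either direction. I would report it as the nominal concentration that halves osteoclast formation over four days without detectable cell loss, noting that a top dose of 10 µM defines the midpoint better than the maximal effect.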